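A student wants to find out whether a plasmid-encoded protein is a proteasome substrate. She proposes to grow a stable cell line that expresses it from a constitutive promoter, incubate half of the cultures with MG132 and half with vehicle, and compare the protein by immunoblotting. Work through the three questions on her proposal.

She should measure the transgene's mRNA in each condition that she blots, using RT-qPCR on DNase-treated RNA.

Question 1. Why is this needed when the promoter is constitutive?

Answer. A band reflects production as well as destruction, and constitutive expression can still decline. Given 50 µM MG132 for a day, chicken LMH cells carrying CMV-driven serum amyloid A end up with less of its mRNA and far less protein in both lysate and medium. How widely this applies is unresolved, so she must check her own line.

Question 2. Would an unchanged endogenous transcript be enough reassurance?

Answer. No. In those LMH cells, NF-κB mRNA normalised to GAPDH holds steady while the transgene's message falls. Only an assay for her own transcript addresses the issue.

Question 3. Suppose that her mRNA and protein both decrease. What should she conclude and do?

Answer. Proteasomal degradation is neither shown nor ruled out, because reduced synthesis could mask stabilisation. She should leave band intensity out of the argument and determine turnover directly in a short chase.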